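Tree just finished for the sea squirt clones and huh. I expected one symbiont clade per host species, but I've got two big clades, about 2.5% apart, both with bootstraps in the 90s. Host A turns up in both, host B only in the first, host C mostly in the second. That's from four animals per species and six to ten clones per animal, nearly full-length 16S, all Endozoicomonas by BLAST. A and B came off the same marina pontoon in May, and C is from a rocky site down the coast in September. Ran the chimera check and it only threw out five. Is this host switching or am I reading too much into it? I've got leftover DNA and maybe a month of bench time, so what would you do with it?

You're reading a bit much into it for now. Endozoicomonas can carry divergent 16S copies, and each clone samples just one, so a single symbiont can form two well-supported clades. Two environmentally acquired lineages with some host preference are also plausible. Switching implies a history of host fidelity that this tree can't establish, and host C is confounded with site and season.

First, align your clones with individual 16S copies from complete Endozoicomonas genomes. If one genome's copies fall into both clades, the split can't be read as two symbionts. In that case, type your clones and references by the positions separating those copies, and analyse each type separately. Trust host clades only if likelihood, parsimony and Bayesian trees all recover them.

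Label the tips by individual animal too. Also build trees from each half of the alignment, since chimeras between close relatives escape automated checks.

I'd spend the month like this:

- Screen all twelve DNAs with clade-specific qPCR, using your clones as standards and specificity controls. Ten clones miss a variant at 10% abundance about a third of the time, so B may carry both. A constant ratio across a host's animals would suggest gene copies, though proof needs an isolate or genome.
- Add published Endozoicomonas sequences of the same copy type to the tree. Close relatives in unrelated hosts would favour generalists.
- If the clades look like separate lineages, collect co-occurring species from both sites in the same week, ideally eight to ten animals each, plus filtered seawater, and run the same assay. Clades tracking host across sites would indicate preference.

If you can't collect, use the leftover DNA for 16S amplicon sequencing of a region that separates the clades, and confirm host identities with COI, as cryptic ascidian species are common.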